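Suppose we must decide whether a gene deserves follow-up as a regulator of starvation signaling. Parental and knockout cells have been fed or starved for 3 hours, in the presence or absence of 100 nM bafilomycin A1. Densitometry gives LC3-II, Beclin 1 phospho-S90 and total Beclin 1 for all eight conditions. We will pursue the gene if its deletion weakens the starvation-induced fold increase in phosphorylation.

A phospho-band scales with both protein amount and the fraction phosphorylated, so define P = phospho-S90/total Beclin 1.

Let b be resting P and s the increment from starvation. A purely downstream inhibitor would contribute nothing. However, this bafilomycin exposure induces S90 phosphorylation in fed cells, contributing d. The stimuli need not add, so include an interaction, i.

| Medium | No drug | Bafilomycin |
|---|---|---|
| Fed | b | b + d |
| Starved | b + s | b + s + d + i |

We want R = 1 + s/b. Dividing starved by fed in the treated column yields 1 + (s + i)/(b + d). A deletion that merely enlarged d could thus masquerade as a starvation defect.

The drug-free column yields R directly. Calculate it for each genotype, and pursue the gene if R(knockout)/R(parental) stays below one across replicates, checking that a higher b is not the sole reason.

Because d has no established size, obtain it by subtraction across the fed row. N-acetylcysteine removes this term, implicating reactive oxygen species, though on sparse evidence. Confirm that by remeasuring d in separate cultures given 5 mM for 1 hour beforehand.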